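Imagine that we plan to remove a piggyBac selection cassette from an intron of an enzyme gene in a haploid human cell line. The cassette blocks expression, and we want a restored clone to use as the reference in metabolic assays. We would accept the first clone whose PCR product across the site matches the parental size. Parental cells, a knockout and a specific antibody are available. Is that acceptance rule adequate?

Calling that clone restored would confuse the length of one fragment with the function of a gene.

Consider how the band arises. Transposase removes the cassette, the DNA is rejoined, and the primers copy the interval between them. A parental-sized product therefore shows that this interval has about the right length. Making the enzyme also requires sequences outside it, which the reaction never samples. It follows that a working clone and one with a defect elsewhere can give identical bands.

In Drosophila, Minos excision lines can lack detectable protein despite complete excision and no coding change. For piggyBac in human cells that is a risk to check, with no rate that can be borrowed from flies.

The missing measurement is the gene's output. Keep PCR to confirm excision, then blot each candidate beside parental and knockout cells, with a loading control. If signal is reproducibly low, set the clone aside and test whether a cDNA corrects any metabolic defect. Accept a reference clone only when its protein matches the parental level.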